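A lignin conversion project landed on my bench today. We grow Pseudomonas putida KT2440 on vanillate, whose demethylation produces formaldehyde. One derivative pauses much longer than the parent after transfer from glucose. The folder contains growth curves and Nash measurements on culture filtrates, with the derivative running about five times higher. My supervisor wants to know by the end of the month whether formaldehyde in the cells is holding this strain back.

Every formaldehyde number here comes from filtrate, so nobody has looked inside the cells. A strain that spills metabolites could pause and release this much while its internal level and survival match the parent's.

I need pellets, which means starting both strains around OD600 0.2. Every couple of hours I will plate dilutions, spin down 5 mL, and remove all the liquid for formaldehyde and formate measurements. I will bead-beat the cells in a little measured Tris-saline, with rests on ice. Equal volumes of cleared lysate and 34 mM alkaline Purpald get 20 minutes together, then a fixed dose of 33 mM periodate, and I will read them against standards at 550 nm. Scaling by resuspension volume over total cell volume gives the internal concentration.

If that exceeds the parent's while colonies decline, toxicity is plausible. If both stay normal while formaldehyde and formate collect outside, I will investigate metabolite loss. Those interpretations come from sparse methylotroph evidence and may not transfer. Purpald also reacts with other aldehydes, so I will include glucose-grown controls, as well as spiked lysates to check recovery.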